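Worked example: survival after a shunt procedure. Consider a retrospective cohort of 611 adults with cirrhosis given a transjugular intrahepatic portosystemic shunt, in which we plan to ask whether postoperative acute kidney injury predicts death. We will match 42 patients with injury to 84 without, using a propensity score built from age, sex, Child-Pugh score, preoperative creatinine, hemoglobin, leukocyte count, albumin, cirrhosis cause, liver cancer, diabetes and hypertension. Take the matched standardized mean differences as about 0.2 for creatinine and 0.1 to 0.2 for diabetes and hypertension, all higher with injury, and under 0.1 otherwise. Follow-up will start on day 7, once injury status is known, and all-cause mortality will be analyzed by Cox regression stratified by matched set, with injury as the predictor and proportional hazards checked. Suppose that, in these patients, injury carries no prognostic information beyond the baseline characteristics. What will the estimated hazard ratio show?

If injury adds no information beyond baseline characteristics, any systematic departure from a hazard ratio of 1 has to come from baseline differences that survive matching. Your remaining imbalances all point the same way, with more renal impairment, diabetes and hypertension in the injury group. Stratifying by matched set does not remove those differences within sets, so their size is worth working out.

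The bias in the log hazard ratio is roughly each standardized difference multiplied by that variable's log hazard ratio per standard deviation. If creatinine carries a hazard ratio of about 1.3 to 1.5 per standard deviation, a difference of 0.2 inflates the estimate by roughly 5 to 8%. Diabetes and hypertension are usually weaker predictors here and might add a few percent each. Together, that gives roughly 1.1 to 1.2. For creatinine alone to produce a ratio of 2, it would need to raise the hazard about thirtyfold per standard deviation, which is implausible.

Now compare that with your precision. If roughly 40 to 60 of the 126 patients die, the standard error of the log hazard ratio will be around 0.3 to 0.4, so the 95% interval will extend about twofold in either direction. The expected bias is less than about half a standard error and only modestly raises the chance of a false positive. Starting follow-up on day 7 also avoids crediting anyone with survival time before their injury status was known, provided both groups are drawn from those alive that day.

You should expect a hazard ratio near 1, probably slightly above it, with a wide interval that includes 1, for example about 1.1 with limits of roughly 0.6 to 2.2. Adding preoperative creatinine to the Cox model is a reasonable sensitivity check, but the residual imbalance is too small to be likely to manufacture a substantial association.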